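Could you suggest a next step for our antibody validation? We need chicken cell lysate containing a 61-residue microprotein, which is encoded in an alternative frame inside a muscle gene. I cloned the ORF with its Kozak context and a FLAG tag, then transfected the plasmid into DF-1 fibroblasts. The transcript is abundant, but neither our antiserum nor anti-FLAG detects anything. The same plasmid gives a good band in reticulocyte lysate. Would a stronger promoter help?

Change the leader first. Ribosomes may be scanning past your start, and native upstream sequence can improve expression despite adding AUGs. Compare your plasmid with one restoring everything from the transcript's 5′ end, and with that longer version with its upstream AUGs mutated, your best candidate for yield. Keep the 3′ sequences identical, and measure protein and mRNA in plasmid-transfected DF-1 cells. The benefit can shrink with mRNA delivery and reverse in extracts, so your lysate band cannot validate the design. The evidence comes from one human gene, so let this comparison decide.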